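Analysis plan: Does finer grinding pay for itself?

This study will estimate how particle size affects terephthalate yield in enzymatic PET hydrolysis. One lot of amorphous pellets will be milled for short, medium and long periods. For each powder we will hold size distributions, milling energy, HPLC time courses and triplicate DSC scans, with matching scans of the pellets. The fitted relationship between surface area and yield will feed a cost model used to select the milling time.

Before fitting, we will establish whether the powders differ in more than size. Milling can convert mobile amorphous fraction (MAF) to less degradable rigid amorphous fraction (RAF) at constant crystallinity. Adjusting for crystallinity alone could therefore understate the benefit of smaller particles.

The primary screening variable will be ΔCp, the glass-transition step height, which reflects MAF only. It will be taken from calibrated first heatings as the midpoint distance between extrapolated baselines (W/g) divided by heating rate (K/s). Crystallinity, Xc, will be the melting enthalpy net of cold crystallization, divided by 140 J/g. We will derive MAF as ΔCp/(0.405 J/(g·K)) and RAF as 1 − Xc − MAF.

Only powders matching the pellets on every fraction will enter the surface-area fit. Initial margins, which are unvalidated and will be revised from replicate variation, are three percentage points for Xc and five for each amorphous fraction. Failing powders will be reported separately and remade with liquid-nitrogen cooling.

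The cost model will not cap yield at MAF, because conversion can exceed it.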